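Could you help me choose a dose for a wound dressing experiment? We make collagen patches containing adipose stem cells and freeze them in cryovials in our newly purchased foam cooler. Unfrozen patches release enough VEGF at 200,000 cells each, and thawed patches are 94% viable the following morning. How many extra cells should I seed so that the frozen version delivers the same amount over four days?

Base the dose on measured secretion after thawing. Dividing by 0.94 assumes that every surviving cell works normally, whereas freeze-injured cells may stain alive, release far less protein and die later.

First settle the freezing process, because one cooler can chill about three times faster than another with the same specification. Seal a logging probe into a medium-filled vial, fill the other slots as usual, and record about four complete freezes. Aim for roughly half an hour from −10 to −40 °C. If it takes much less, insulate further or switch coolers, and record again. Then keep the load, starting temperature and shelf constant.

Next, freeze pilot patches and keep unfrozen partners from that batch. At 24 and 96 hours, measure accumulated VEGF, dead fraction and total cells, multiplying density by current patch volume. A good curve alone does not prove recovery. If deaths climb or growth stalls, improve the freezing before setting a dose.

Otherwise, use 200,000 × (unfrozen VEGF/thawed VEGF) as a trial dose, and test it, since output may not scale with seeding.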